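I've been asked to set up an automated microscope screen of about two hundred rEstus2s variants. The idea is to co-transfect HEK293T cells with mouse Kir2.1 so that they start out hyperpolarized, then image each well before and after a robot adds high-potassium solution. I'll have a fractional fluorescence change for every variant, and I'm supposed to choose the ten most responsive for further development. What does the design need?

My main concern is the helper channel. Overexpressed Kir2.1 cuts ASAP-type responses and shifts their midpoints positive, with rEstus2s losing around 15–30%. Some S1 mutations weaken that effect, so a simple ranking could mix up voltage sensitivity with tolerance of Kir2.1. I could throw away good sensors.

I'll build the library on rEstus2s-A79W. It is slightly slower, but practically free of interference from mouse Kir2.1 in these cells. That holds at 0.5 µg each of sensor and channel DNA per 35-mm dish, so I'll transfect that way and replate into wells.

Each variant is a new sensor, though, and I can't assume it inherits the protection. I'll clamp the leaders and near misses from −120 to +80 mV, taking several cells with channel and several with filler plasmid at equal sensor DNA. The channel group needs confirmed current and some strong expressers. Comparing amplitude, midpoint and scatter will expose interference, without explaining it.

I'll order the A79W backbone now and pick the final ten from their clamp curves.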